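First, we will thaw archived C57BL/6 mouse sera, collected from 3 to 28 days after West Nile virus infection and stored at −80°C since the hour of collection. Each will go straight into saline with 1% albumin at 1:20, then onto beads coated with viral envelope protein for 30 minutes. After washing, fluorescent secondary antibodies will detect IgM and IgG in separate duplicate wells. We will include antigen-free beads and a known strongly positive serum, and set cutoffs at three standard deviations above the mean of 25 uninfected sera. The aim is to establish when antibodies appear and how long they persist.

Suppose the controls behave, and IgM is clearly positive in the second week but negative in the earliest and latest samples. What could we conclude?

The second-week signal is the easy part, since quiet antigen-free beads and uninfected sera argue against nonspecific sticking. The negatives are harder, because they mean absence only if any IgM present can reach the antigen and then be seen by the secondary antibody.

Decay in storage is unlikely, as antibodies keep well at −80°C. But prompt freezing also preserves complement, and these sera go onto the beads unheated and diluted only twentyfold. Assays run on heat-inactivated or highly diluted serum can largely ignore it. Here, antigen-bound IgM can recruit C1 and trigger deposition of C4 and C3 fragments, which attach covalently, survive washing and can obstruct the secondary antibody. Findings on this masking in bead assays are mixed across laboratories. Dilution in saline lowers the calcium and magnesium this requires, but without a chelator we cannot assume it stops. Partial masking could leave a peak response positive while pushing weaker early and late responses below the cutoff, giving exactly our pattern. IgG readings could suffer too.

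Would the controls warn us? A strongly positive serum can lose much of its signal and still pass, while uninfected sera and bare beads have no specific signal to lose. They could all behave perfectly.

Late samples face a further risk. By the third and fourth weeks, abundant IgG of rising affinity competes for the same envelope protein. Separate detection wells do not help, because both classes are present in each. IgM could thus seem to vanish while still circulating. A true negative at day three is quite plausible, but disappearance by day 28 is more doubtful, as West Nile IgM often lingers.

We could confidently conclude that IgM is present in the second week, but not when it appears or how long it lasts. Masking is a substantial risk, though its size is uncertain. Before assigning dates, we should retest paired aliquots with and without heating at 56°C for 30 minutes, treating the cutoff sera alike, and remove IgG from any late samples that remain IgM-negative and test them again.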